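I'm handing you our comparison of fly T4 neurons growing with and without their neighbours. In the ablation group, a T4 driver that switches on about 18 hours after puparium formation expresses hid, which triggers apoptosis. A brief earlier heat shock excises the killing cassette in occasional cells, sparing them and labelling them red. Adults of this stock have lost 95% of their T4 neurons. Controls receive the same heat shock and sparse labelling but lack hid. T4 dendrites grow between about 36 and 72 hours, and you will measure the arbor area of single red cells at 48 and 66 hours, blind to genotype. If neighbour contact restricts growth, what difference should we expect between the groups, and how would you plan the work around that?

If contact restricts growth, spared cells should develop larger arbors than controls, with the gap widening from 48 to 66 hours. That prediction requires the neighbours to be absent while the dendrites are growing.

The heat shock is unlikely to create a false difference, because both groups receive it. Spared cells should not have suffered a pulse of hid, since excision precedes driver onset. Surviving neighbours could matter locally, but at 5% they would leave most red cells largely isolated, and blind measurement limits scoring bias.

The weak step is that the 95% figure comes from adults. Driver onset at 18 hours marks only the start of a process in which hid must accumulate, overcome apoptosis inhibitors and activate caspases, after which the remains must be cleared. The 18 hours before dendrite growth might suffice, but sensitivity to hid varies with cell type and developmental state, and nothing supplied dates the deaths. Neighbours could persist through most of the growth period and still be gone in adults. Even dying cells present membrane that a growing dendrite can touch.

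The labelling would hide this problem. Only cells that excised the cassette turn red, so a red cell surrounded by intact, doomed neighbours looks just as solitary as one in an emptied field. Equal arbor areas could then be misread as evidence against contact restriction, while a difference appearing only at 66 hours could reflect late ablation instead of a late role for contact.

Before the main imaging, examine a few ablation and control pupae at 36, 48 and 66 hours with a marker that shows the unexcised T4 cells and their membranes in the dendritic layer. If those processes are largely gone by 36 hours, proceed as designed and expect larger arbors, most clearly at 66 hours, by an amount that cannot be predicted. If they persist, expect little or no difference even if the hypothesis is true, and switch to earlier or faster killing. Late clearance is a serious enough possibility that the full comparison should wait for this check.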